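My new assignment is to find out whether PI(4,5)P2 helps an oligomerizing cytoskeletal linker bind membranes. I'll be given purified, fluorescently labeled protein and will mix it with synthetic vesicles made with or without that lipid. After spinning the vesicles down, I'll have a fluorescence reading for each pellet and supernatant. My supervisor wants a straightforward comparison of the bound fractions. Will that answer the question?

Matching the two vesicle preparations matters most. They need the same background lipids, total lipid concentration and preparation method, with PI(4,5)P2 replacing a little of the main lipid in one batch. Protein concentration, buffer, temperature and incubation time must also agree.

Is anything in both tubes likely to have shifted my reference point? That happens in cells set up for rapamycin-triggered lipid depletion. The Lyn11-FRB anchor itself lowers membrane localization of at least one oligomerizing protein in COS-7 cells. It goes unnoticed because the dead-enzyme control has the anchor too, and each cell is normalized to its own starting value. There I would compare raw localization with and without the anchor.

My tubes will hold purified protein, vesicles and buffer. There is no anchor, and I set the lipid composition directly, so the ordinary comparison is the right one.

I'll work through it in this order:

1. I'll clear the protein stock by centrifugation to remove aggregates.
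2. I'll incubate equal portions with each vesicle type and with buffer alone. The buffer tube will show how much of this oligomer sediments by itself.
3. I'll spin all tubes together, collect the supernatants and bring each pellet to the same volume as its supernatant.
4. I'll read them under matching conditions, subtract protein-free blanks and calculate percent pelleted as 100 × P/(P + S), where P and S are the pellet and supernatant signals.
5. I'll correct for sedimentation without vesicles, then compare the two compositions across independent preparations.

More binding with PI(4,5)P2 will mean that the lipid promotes membrane association under these conditions. Similar binding, provided the assay isn't saturated, will mean that I detect no contribution in this mixture. Either statement concerns the purified system, which is what I was asked about. I'll run the comparison as my supervisor proposed.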